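Five quick washes in sugar-free medium change what azide does to yeast. Returned to glucose with the inhibitor, washed cells keep their internal particles moving much better than cells dosed directly. Direct dosing probably acidifies them more, but the protection is unexplained. Equal treatments, you see, can meet unequally prepared cells.

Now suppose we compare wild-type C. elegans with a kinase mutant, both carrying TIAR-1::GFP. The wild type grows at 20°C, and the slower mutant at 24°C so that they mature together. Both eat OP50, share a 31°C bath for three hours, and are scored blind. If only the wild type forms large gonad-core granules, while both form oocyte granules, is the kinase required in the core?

Notice that the matching begins only at the bath. Whatever days of different living have done to these animals goes into the water with them. The incubator is our version of the wash, although we have no reason to suppose a shared mechanism. Since it varies along with genotype, we could credit the kinase with a job it doesn't do.

In fact, rearing at 24°C produces this very pattern with no mutation at all. Large core granules nearly vanish, perhaps through acclimation, and oocyte granules remain. To test the kinase, raise both strains at 20°C from hatching, starting the slower one earlier. Pick mid-L4s, wait 18–20 hours, heat them together and image at once. Interpret the mutant only if roughly 85% or more of wild-type cores respond.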